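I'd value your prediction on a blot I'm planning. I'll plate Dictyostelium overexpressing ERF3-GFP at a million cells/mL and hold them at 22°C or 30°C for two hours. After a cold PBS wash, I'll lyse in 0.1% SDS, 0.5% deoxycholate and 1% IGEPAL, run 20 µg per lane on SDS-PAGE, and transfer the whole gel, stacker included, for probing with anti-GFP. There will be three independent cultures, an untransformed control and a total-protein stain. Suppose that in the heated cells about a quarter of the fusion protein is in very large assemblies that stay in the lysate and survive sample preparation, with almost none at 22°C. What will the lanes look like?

Your fusion protein will split into two populations on the gel. Whatever SDS dissociates will run as monomer, at the mass of ERF3 plus about 27 kDa for GFP. Very large assemblies that survive preparation cannot move far into even a 4% stacker, so they will collect at the bottom of the well or just below it. They would be lost if you trimmed off the stacker, but you are keeping it.

The main risk is that material too large to enter a gel also leaves it poorly during transfer. To hide the assemblies, though, transfer and detection would have to fail almost completely. A quarter of an overexpressed protein in 20 µg of lysate is plenty of antigen, concentrated in a narrow zone. Even at an illustrative tenth of the monomer's detection efficiency, it would give about 3% of the monomer signal, normally visible on a longer exposure against a nearly blank control. Poor transfer or buried epitopes should therefore weaken the signal without erasing it. Keep the well bottoms intact and against the membrane.

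Wells can also trap material that binds antibody nonspecifically, but this is unlikely to mimic a clear heat-dependent GFP signal, and your untransformed cells, heated alongside, will reveal it.

I'd expect the 22°C lanes to show a strong monomer band with an essentially empty stacker. The 30°C lanes should show the same band plus signal at the well bottom and top of the stacker, perhaps with a short downward smear. If total fusion levels are unchanged, the monomer will fall to about 75% of the control, which may be hard to see by eye. Untransformed lanes should lack both signals, and total-protein staining should look similar throughout. Don't expect the upper signal to measure a quarter of the lane total, since the two forms transfer differently.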